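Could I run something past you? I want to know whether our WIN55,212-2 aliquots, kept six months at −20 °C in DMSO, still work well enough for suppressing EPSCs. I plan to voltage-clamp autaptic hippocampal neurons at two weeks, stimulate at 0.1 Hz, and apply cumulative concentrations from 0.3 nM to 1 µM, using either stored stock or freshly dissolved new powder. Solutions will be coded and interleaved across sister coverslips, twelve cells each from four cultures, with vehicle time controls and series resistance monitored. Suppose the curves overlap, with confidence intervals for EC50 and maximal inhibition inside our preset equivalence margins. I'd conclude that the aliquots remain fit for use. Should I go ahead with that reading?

Overlapping curves would mislead you if the assay could not register a loss of active drug. The obvious route is saturation: with plenty of CB1 receptors, a partly degraded stock could still give full inhibition at 1 µM. Your series starts at 0.3 nM, however, and should span the rising part of the curve. Loss of active compound would shift the apparent EC50 to the right, and you require equivalence for that as well as for the maximum.

Carryover is the next candidate. WIN55,212-2 is lipophilic, sticks to tubing and washes out slowly, so residue could make the two preparations look alike. Enough residue to dominate the response should, though, depress EPSCs in the vehicle time controls or flatten the low end of the curves. Adsorptive loss and slow equilibration could also shift absolute potency, but both preparations experience them, and a weaker stock should still need a higher nominal concentration to produce the same inhibition.

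Rundown, drifting series resistance and desensitisation during cumulative application could all shape the curves. Your time controls and monitoring address the first two, while desensitisation should be comparable for equally active solutions. Autaptic neurons also vary in cannabinoid sensitivity, but interleaving sister coverslips spreads that variation across groups. Noise would widen the intervals and make equivalence harder to achieve.

Finally, the reference could itself be weak, or water uptake by the DMSO could have caused precipitation in storage. Freshly dissolved new powder is unlikely to be impaired by just the same amount as the old stock, and meaningful precipitation would appear as lost potency.

I would go ahead with that reading. If both intervals fall within your preset margins, I am fairly confident that the aliquots remain fit for suppressing EPSCs in this preparation, with little risk of a loss large enough to matter.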